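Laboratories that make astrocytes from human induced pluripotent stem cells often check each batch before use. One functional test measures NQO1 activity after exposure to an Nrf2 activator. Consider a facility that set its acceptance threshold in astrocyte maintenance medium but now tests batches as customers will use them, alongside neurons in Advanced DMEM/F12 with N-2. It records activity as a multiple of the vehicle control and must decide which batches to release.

A release test is meaningful only if untreated cells have room to respond. In primary human astrocytes, Advanced DMEM/F12-based medium can increase basal Nrf2 activity independently of neurons, cAMP and GDNF. Keap1-directed activators can then yield about 1-fold in co-culture, so sound batches could fail. The evidence is limited, and stem-cell-derived astrocytes need their own check.

Split one batch, without neurons, among maintenance medium, the customer medium and Neurobasal/B-27, retaining the intended density and duration. Expose each to vehicle or 40 µM dimethyl fumarate for about 30 hours, then assay within the linear range. Express each vehicle reading relative to maintenance vehicle, and each treated reading relative to its own vehicle. An elevated baseline without further induction suggests saturation. Nrf2 siRNA should remove the elevation, whereas control siRNA should not.

Replacing the base takes priority over removing supplements or retesting more wells. Neurobasal/B-27 is the first choice, though supported only in astrocyte monoculture with 20 mM added KCl. Establish neuronal differentiation and co-culture induction before setting thresholds and replication.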